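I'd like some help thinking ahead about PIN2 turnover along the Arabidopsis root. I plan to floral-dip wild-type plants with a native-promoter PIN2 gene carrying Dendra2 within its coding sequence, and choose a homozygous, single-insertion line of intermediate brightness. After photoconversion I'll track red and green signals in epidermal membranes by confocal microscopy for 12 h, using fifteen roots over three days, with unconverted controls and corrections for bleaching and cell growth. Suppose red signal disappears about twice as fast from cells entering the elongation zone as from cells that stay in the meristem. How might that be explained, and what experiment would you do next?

Let's draw the red pool first. It leaves the membrane by endocytosis, and then either returns or goes to the vacuole. With bleaching and growth corrected, faster loss points to more uptake, less recycling or both. Before accepting that, we should ask what else our label and handling do.

Dendra2 dims in acid, and the wall acidifies as cells elongate. But in the usual central-loop insertion the tag faces the buffered cytosol, so a twofold effect is implausible. The blue imaging light can also convert a little Dendra2, which our unconverted controls will expose.

The tagged gene adds PIN2 on top of the native protein, so could we be overloading the sorting machinery? With one native-promoter insertion of moderate brightness, a large distortion confined to one zone seems unlikely, and both cell populations carry the same construct.

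Then we have the mount. A coverslip can restrict oxygen, and laying a root flat triggers gravitropic changes in PIN2 turnover. Those effects would need to differ consistently between zones, whereas gravity mainly distinguishes the upper and lower sides. If we keep seedlings upright between brief scans and they grow normally, these are unlikely to explain the result.

So our best reading is a real developmental increase in net PIN2 removal as cells begin elongating, probably through greater ubiquitin-dependent sorting to the vacuole. Next, we would repeat the chase with concanamycin A or solvent, keeping seedlings dark between scans to help preserve vacuolar fluorescence. Faster red accumulation in the vacuoles of elongating cells, relative to their starting membrane signal, would support that route. Because the drug also affects trafficking, we would keep treatment short and include darkness alone. We could then test a ubiquitination-deficient PIN2-Dendra2, which should narrow the difference between zones.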